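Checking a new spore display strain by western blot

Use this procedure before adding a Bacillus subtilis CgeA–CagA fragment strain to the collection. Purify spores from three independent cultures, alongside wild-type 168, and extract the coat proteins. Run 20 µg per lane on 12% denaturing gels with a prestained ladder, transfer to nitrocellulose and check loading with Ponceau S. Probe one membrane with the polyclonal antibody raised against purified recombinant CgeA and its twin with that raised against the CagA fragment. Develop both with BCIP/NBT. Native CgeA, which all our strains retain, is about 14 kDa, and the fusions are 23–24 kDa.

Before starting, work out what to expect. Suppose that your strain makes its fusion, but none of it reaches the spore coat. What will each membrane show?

Expect the anti-CgeA membrane to show native CgeA at about 14 kDa in every spore lane, with no fusion band at 23–24 kDa. The anti-CagA membrane should show no specific band. Fusion left in the mother cell is released at lysis and washed away during spore purification, so it never enters the extract.

A polyclonal antibody might also recognise another coat protein, and you may wonder whether that could pass for the fusion. To mislead you, the band would have to run at 23–24 kDa, be absent from wild-type 168 and also appear on the anti-CagA membrane. Your strain and 168 share their other coat proteins, so a cross-reacting band would appear in both and be recognisable as background.

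The expectation therefore holds. All three cultures should look like wild type on both membranes, with Ponceau staining and the native CgeA band confirming that coat protein was extracted and transferred. Record this pattern as no detectable fusion in the spore coat.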